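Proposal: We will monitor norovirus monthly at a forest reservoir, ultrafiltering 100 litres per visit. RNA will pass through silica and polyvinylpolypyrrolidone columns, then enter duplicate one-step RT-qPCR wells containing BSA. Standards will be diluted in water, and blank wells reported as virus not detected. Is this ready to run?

Review: Not yet. A concentrated sample is being judged against clean standards, so anything accompanying it that slows the enzymes will lower only the sample's reading. Blood glutathione assays read low in this way after dichloromethane extraction, probably because residual solvent inhibits their enzyme. Here, humic substances can survive both columns and turn weak positives blank.

BSA alone may barely help. Add T4 gene 32 protein at 25 ng/µL alongside 400 ng/µL non-acetylated BSA, for standards as well. It can gain several cycles, although laboratories disagree, so first compare mixes with and without it on spiked extracts. Thereafter, spike an aliquot of every extract with norovirus RNA. Dilute or repurify any that trail spiked water by over two cycles, and call persistently inhibited negatives inconclusive.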